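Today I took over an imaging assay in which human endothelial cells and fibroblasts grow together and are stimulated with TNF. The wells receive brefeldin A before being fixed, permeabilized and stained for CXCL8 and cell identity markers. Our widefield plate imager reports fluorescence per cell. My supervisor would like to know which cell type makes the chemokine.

A bright cell might be wearing its neighbor's CXCL8, because permeabilized staining also labels surface-bound protein. Neither brefeldin A nor a clean isotype rules that out. I will stain sister wells cold and alive before fixation, matching antibody and exposure, and give both conditions background controls. For each cell type, subtracting this corrected surface intensity from the corrected total will roughly estimate what lies inside. Capture may prove minor here, which those wells will reveal. I will credit a cell type with production only if in situ hybridization supports its internal signal.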